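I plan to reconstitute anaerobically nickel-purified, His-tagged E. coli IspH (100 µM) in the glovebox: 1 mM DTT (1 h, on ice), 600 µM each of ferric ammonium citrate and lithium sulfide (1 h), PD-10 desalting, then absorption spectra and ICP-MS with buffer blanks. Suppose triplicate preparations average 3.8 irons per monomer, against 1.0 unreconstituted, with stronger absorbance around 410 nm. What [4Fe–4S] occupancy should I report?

Dividing 3.8 by four gives 95%, but that assumes every iron in the protein fraction belongs to a complete cluster, so I need to ask what else could come through the column.

Mixing 600 µM iron with sulfide and DTT readily makes iron sulfide colloids and polymeric iron–thiolate species alongside proper clusters. These can stay suspended or stick to the protein, and the His tag and surface carboxylates can hold further iron. A PD-10 removes only small species, so this material elutes with IspH. ICP-MS counts all of it, and its broad absorbance extends through 410 nm, which means that the two measurements can agree for the same wrong reason. Buffer blanks won't reveal it.

Is there enough to matter? I have six added irons per monomer plus the original one, and a net gain of 2.8. If just one of the six were carried along nonspecifically, occupancy would be at most 70%, and with two it would be 45%. Carryover on the order of one iron is quite plausible when desalting is the only cleanup.

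I also can't assume that the true clusters are all complete. IspH holds its cluster with three cysteines, and the fourth iron is labile. The glovebox limits its loss, but any [3Fe–4S] protein would still contribute iron and similar absorbance.

I would report 3.8 Fe per monomer, up from 1.0, with increased absorbance consistent with some cluster assembly, and leave occupancy undetermined. The 95% figure is a ceiling, and the real value is probably lower. I'd follow reconstitution with anaerobic size-exclusion or anion-exchange chromatography, then remeasure iron, sulfide and protein, avoiding uncorrected A280. Raised absorbance at 600–800 nm that falls after cleanup would point to aggregates. For an actual occupancy, I'd combine iron content with Mössbauer spectroscopy, using iron-57 in both growth and reconstitution, to separate [4Fe–4S] from other iron species.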